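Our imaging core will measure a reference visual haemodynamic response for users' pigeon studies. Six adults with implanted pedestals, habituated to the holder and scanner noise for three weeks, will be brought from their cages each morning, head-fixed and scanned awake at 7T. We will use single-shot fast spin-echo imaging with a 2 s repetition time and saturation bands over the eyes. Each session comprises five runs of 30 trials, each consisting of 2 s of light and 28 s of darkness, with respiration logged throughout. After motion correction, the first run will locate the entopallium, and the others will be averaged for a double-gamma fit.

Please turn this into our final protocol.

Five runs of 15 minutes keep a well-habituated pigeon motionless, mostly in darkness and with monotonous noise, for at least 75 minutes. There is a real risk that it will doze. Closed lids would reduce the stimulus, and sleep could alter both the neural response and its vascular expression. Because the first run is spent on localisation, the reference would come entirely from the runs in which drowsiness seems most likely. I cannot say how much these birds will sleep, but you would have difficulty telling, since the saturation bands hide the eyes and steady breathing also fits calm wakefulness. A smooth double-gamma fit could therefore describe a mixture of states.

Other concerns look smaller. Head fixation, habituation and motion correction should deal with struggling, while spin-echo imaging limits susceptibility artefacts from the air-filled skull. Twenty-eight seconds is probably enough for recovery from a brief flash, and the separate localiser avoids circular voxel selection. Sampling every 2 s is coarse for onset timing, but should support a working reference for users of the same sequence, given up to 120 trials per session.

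That total only helps if the birds are awake for most of it. If I merely detected sleep, how many trials would remain? There might be too few to fit, so I would prevent it by making each flash signal something the bird wants.

The final protocol should therefore include approved overnight water restriction, with free access after the session. Fix the head with the lower jaw free, and train the birds to drink from a cup at the beak tip. One pump delivers about 0.2 ml during each light, and another empties the cup 1 s later. A sensor under the jaw will show whether drinking continues through run five.

Only experiment could establish that pigeons fixed this way can drink with little loss of image quality, and the little evidence available suggests that they can. Verify it by comparing temporal signal-to-noise during drinking and rest in your first bird. Keep the acquisition, localiser and fit as proposed, and label the curve as the response to light with water.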